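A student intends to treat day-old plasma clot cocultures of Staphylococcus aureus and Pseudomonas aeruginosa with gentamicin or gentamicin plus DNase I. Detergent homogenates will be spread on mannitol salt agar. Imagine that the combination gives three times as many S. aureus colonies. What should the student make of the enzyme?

1. What would "the enzyme protects staphylococci" get wrong?

It equates colonies with cells. DNase I does raise these counts, probably through declumping, as one cell and one cluster each produce one colony.

2. What is missing?

The student needs untreated and enzyme-only clots to show the shift, and microscopy of each arm's plated suspension to compare clumping.

3. What settles the interpretation?

If all suspensions are equally dispersed, take the excess as probably real. If they differ, try briefly digesting every washed sample, confirm that dispersed cells survive this, and recount at matching clump sizes.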